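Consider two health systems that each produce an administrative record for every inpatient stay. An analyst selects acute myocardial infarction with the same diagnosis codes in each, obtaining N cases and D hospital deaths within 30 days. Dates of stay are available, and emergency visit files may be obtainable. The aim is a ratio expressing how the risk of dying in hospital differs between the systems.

Restore deaths that occurred before admission, or else remove same-day stays from both systems. Both remedies follow from how records arise.

Suppose the systems have identical patients and outcomes, including E people who die soon after arrival with infarction as their first-listed diagnosis. One bills these people as outpatients and reports D/N. The other admits them and reports (D + E)/(N + E). Dividing the second rate by the first gives (1 + E/D)/(1 + E/N).

Because D is much smaller than N, this ratio is approximately 1 + E/D. Omitting one death for every ten recorded therefore makes the complete system look nearly a tenth worse. Adding E to both counts in the incomplete system returns the ratio to one.

If E is unknown, note that these deaths mostly fall on the arrival date. Removing each system's N0 same-day stays, including survivors, and their D0 deaths gives (D − D0)/(N − N0), which largely eliminates the discrepancy. Deaths just after midnight escape this rule, and absolute mortality is understated, so report the conventional ratio alongside it.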